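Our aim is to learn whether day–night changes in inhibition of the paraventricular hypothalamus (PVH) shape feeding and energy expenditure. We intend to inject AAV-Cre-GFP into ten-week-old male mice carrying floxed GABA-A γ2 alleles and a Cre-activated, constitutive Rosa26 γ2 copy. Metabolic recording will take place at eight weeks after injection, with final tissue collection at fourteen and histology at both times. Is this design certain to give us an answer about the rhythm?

The design works for flattening the rhythm, but does not by itself guarantee the interpretation. Adult replacement evens out day–night differences in inhibitory currents, feeding and energy expenditure, raises weight, and shows no cleaved caspase-3 at 14–15 weeks. Plain deletion in the adult mouse PVH instead produces apoptosis by week eight and loss of tissue by week twelve. What remains open is whether the replacement phenotype comes from constant γ2 or from an abnormal amount of it.

We will apply two requirements in order.

First, at weeks eight and fourteen, NeuN counts must match injected controls and cleaved caspase-3 must not be elevated. Counts capture earlier deaths that staining could miss. Meeting this requirement permits attribution to signaling.

Second, PVH γ2 protein must be constant across zeitgeber times 0, 6, 12 and 18 and close to native levels. Meeting this as well permits attribution to the lost rhythm. If only the first is met, we will report an effect of altered γ2 signaling.

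We will proceed with replacement and add animals for the four protein collections.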